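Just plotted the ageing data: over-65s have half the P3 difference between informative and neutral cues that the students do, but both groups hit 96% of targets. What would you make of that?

The older group may be using the cues less, even if they know their meaning, which accuracy so close to ceiling would hide. I would check three things in order.

1. Compare the cueing benefit in log reaction times, to allow for general slowing. A smaller benefit supports reduced cue use, while an equal one points towards the ERP measure. Evidence that the P3 tracks cue use is mixed, so check within participants whether informative cues evoke larger P3s before fast than slow responses, and whether matching reaction times removes the cue difference.
2. See whether their P3 is smaller everywhere, including to targets. If everything is halved, the reduction is probably not specific to cueing.
3. Inspect individual waveforms and scalp maps. The P3 becomes later and more frontal with age, so a window and electrode suited to students can miss it.

Test the age by cue interaction before interpreting the plot. If it holds with reaction time benefits intact, report altered cue processing with preserved performance.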